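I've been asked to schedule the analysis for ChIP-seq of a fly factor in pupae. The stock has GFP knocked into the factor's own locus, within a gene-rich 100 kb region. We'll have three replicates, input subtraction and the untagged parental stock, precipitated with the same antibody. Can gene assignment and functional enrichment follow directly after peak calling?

The obvious worry is antibody cross-reaction, which the untagged precipitation covers.

I am comparing engineered and ordinary flies, though, and anything else that lifts the signal in one could pass for binding. Stray nucleic acids do that in lysate assays, raising a fluorescent probe's reading without its target. Had the tag arrived on a BAC, I'd exclude the clone's source interval and restore only independently supported peaks, since dubious calls can collect there despite controls, probably from added copies.

But that requires added genomic DNA, and a knock-in duplicates none. Both stocks have equal copies of the gene and its neighbours. I'll apply the usual controls, treat nearby peaks like any others, and schedule gene assignment and enrichment straight afterwards.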